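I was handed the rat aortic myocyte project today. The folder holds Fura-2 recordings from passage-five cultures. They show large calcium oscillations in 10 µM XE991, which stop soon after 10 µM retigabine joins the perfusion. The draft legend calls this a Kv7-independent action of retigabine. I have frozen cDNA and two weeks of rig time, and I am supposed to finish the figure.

That legend assumes XE991 removed the current. If Kv7.5 dominates, I should expect about half to remain, and the oscillations would not tell me otherwise. Retigabine could lift that remainder above baseline, though it would barely rescue Kv7.4.

I need subunit qPCR first, backed by staining. Then I can estimate the surviving fraction, u = 1/(1 + concentration/IC50), using about 60 µM for Kv7.5 and replacing the estimate with measured inhibition when I can. If u times retigabine's fold enhancement approaches one, Kv7 alone could explain these traces.

Most of my rig time should go to clamping cells in vehicle, blocker and both drugs. Recovery is (both − blocker)/(vehicle − blocker), with one meaning full rescue. Kv7.4 transfectants will be my comparison.

I also want voltage recorded with calcium. Rescue should repolarize the cells and fade with stronger block. Other labs' findings are mixed and cultures vary, so I must check ours. I will argue for another target if the effect survives verified, near-complete block.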